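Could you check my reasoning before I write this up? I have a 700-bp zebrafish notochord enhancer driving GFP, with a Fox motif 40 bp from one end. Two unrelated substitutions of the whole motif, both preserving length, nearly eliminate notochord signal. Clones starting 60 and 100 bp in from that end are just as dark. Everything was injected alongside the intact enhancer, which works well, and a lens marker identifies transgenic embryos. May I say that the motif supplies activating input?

A substitution darkens a reporter when it removes needed activation, but it may also do so by leaving a damaged protein complex that disables the remaining enhancer. The warning sign is an enhancer that is silenced by substitutions yet works when the site's whole neighborhood is removed. That disagreement calls for inverting the region with and without the mutation, and for mutating neighboring sites in case the deletion also removed a repressor.

Your shorter clones already provide the comparison. Both lack the motif and its surroundings, and both are dark, with no mutated patch left to interfere. The usual reading holds, and you do not need inversions.

Go ahead with the write-up. For each construct, report GFP-positive embryos out of all lens-positive embryos, along with pattern and strength in each tissue. Show the substitutions and shorter clones beside the intact enhancer, since the truncations alone also remove neighboring sites. State that together they support activating input through this motif in the reporter. A claim about the native gene would require editing the endogenous enhancer.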